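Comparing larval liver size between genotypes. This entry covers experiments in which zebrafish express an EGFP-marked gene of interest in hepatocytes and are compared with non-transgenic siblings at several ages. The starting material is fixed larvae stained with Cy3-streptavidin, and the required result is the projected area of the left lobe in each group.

1. Photograph both channels at every age, because disturbed hepatocytes can lose streptavidin staining and make only the transgenic livers look small or absent.
2. Trace both labels independently in transgenics young enough to show both. Area ratios consistently near one, with a narrow confidence interval, justify mixing labels.
3. Given agreement, always trace transgenics by EGFP and siblings by Cy3, so unstained liver still counts. Otherwise, measure sections.
4. Inspect some older livers anatomically, because early agreement may not last.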